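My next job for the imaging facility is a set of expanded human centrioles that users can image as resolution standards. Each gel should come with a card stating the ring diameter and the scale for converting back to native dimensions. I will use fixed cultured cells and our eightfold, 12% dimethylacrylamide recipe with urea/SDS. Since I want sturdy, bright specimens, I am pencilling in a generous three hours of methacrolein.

Centrioles can fall well behind their gel. In some human cells, my pencilled recipe expands them only about fivefold, so a card saying eightfold would flatter everyone's resolution. Their expansion is greatest with 7–10 minutes of anchoring, and even 20 minutes sacrifices about 15%.

Urea/SDS leaves a smaller deficit of its own, so I expect to adjust denaturation too. I will anchor before casting for 8 minutes in 0.1% methacrolein at 37 °C, and print cards only when distal acetylated-tubulin rings, divided by the gel's factor, give about 193 nm.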